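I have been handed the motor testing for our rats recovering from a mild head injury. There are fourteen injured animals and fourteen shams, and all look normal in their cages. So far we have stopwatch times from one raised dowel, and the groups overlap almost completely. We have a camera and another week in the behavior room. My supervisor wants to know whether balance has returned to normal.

I should label every crossing as a walk, crawl or failure before reading anything into the times. An unsteady rat might haul itself along as quickly as a sham walks, and gripping the dowel could plausibly reduce slips too.

I need about four diameters, piloted on shams to run from easy to hard, since a difference might emerge only midway or only on the thinnest. After two training days, I will film three trials on each, widest first.

I will score coded videos. Stepping on top with the belly clear is walking, dragging the belly or clasping the sides is crawling, and a fall, jump or rescue is failure. Each rat's walking success is walks divided by all attempts, failures included. At each diameter, I will compare how many rats walked most trials, using Fisher's exact test at 0.05/4, then examine times and slips by style.

The evidence for such masking comes from one mouse line, and labs disagree, so I must compare our own crawled and walked times on the same dowel. Before blaming coordination, I will also check weight, wire hanging and ladder gait.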